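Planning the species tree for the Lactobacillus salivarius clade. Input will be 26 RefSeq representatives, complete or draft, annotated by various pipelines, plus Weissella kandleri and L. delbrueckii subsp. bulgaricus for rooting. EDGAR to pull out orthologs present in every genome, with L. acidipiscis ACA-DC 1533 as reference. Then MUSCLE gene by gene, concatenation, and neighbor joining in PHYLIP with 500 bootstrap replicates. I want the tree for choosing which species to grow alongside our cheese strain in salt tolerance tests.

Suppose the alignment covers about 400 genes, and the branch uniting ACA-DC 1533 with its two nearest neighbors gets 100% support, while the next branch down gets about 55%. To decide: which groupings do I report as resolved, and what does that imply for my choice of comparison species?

Your mix of drafts and annotation pipelines could affect which genes enter the tree, but requiring presence in every genome mostly turns a missed gene into a shorter alignment. Drafts mainly lose repeats, while conserved single-copy genes usually assemble well. To create a false grouping, errors would have to favour the same wrong relationship across much of your 400 genes, which is unlikely.

Neighbor joining can also give confident but wrong branches when evolutionary rates or base composition differ strongly. That is a greater concern for deep branches and the root than for three close relatives, so I would not discount your strongly supported group.

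For the growth tests, consider what each cell faces on transfer into salt. It loses water within seconds, then recovers by accumulating compatible solutes, using transporters that closely related strains can gain or lose. Your tree therefore identifies fair comparators without predicting their tolerance.

Report ACA-DC 1533 and its two nearest neighbors as a resolved clade with 100% support, claiming a single sister species only if the branch within that trio is also well supported. Show the 55% branch as unresolved, either labelled or collapsed. Grow both neighbors as your main comparisons, preferably using the sequenced strains. If you want a more distant reference, choose one or two from the lineages around the weak branch on practical grounds, such as availability and growth in the same medium, without calling either the next closest relative.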